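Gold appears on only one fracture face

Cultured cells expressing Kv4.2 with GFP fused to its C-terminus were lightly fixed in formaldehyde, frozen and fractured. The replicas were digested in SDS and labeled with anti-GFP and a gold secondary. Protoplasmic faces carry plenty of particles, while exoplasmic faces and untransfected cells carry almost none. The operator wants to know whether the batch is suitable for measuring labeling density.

Accept the batch and count on the protoplasmic face (P-face). This replica retains the inner membrane leaflet, with cytoplasmic protein domains exposed to antibodies. A nearly empty exoplasmic face is the expected result.

Predicting the face from topology can fail with an antibody such as K57/1, which was raised against an extracellular Kv4.2 loop yet labels the P-face in aldehyde-fixed rodent brain. A mismatch of that kind calls for knockout tissue, a second antibody and another labeling method. Here the target is GFP on the cytoplasmic C-terminus. The predicted and observed faces agree, so there is no mismatch to investigate.

1. Identify P-faces by their morphology, including their more abundant intramembrane particles, without using the gold as a guide.
2. Sample flat, clean areas systematically.
3. Divide the gold count by the sampled area in square micrometers.
4. Subtract the P-face density of untransfected cells processed alongside.
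5. Repeat across independent cultures, and state the counted face in the report.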